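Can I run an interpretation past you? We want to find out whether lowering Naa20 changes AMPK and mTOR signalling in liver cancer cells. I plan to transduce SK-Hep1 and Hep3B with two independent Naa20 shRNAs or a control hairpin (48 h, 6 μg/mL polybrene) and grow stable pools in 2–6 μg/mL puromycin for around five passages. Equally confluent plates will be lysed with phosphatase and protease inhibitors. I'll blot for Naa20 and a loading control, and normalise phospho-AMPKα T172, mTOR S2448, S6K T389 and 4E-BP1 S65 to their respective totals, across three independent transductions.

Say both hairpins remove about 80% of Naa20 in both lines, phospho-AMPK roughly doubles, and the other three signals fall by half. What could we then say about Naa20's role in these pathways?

The four readouts fit together. T172 phosphorylation activates AMPK, which restrains mTORC1 through TSC2 and Raptor, so a doubling there alongside halved S6K T389 and 4E-BP1 S65 is the pattern you would expect. Those two substrates are your best evidence for lower mTORC1 activity. S2448 is supporting evidence, since it is largely phosphorylated by S6K itself. Normalising to totals means the changes aren't simply differences in protein abundance.

Could the selection have produced this? Stressed cells can activate AMPK and turn down mTORC1, but your control hairpin pools go through the same transduction and puromycin treatment, and five passages is well beyond the acute stress. With the dose matched within each line, selection has no good reason to shift both knockdowns relative to their control. Matching confluence deals with crowding, two independent hairpins make an off-target effect unlikely, and three transductions in each of two lines argue against a peculiar pool.

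What you would have measured is the response to sustained depletion. Naa20 is the catalytic subunit of NatB, which acetylates the N-termini of many proteins, so it could act on an upstream regulator or work indirectly through the cell's energy balance. The blots also don't establish that AMPK causes the fall in mTORC1 activity. That further claim would need the fall to be reversed by removing AMPKα.

You could say that lowering Naa20 increases activating AMPK phosphorylation and reduces mTORC1 signalling in both SK-Hep1 and Hep3B. Naa20 therefore normally helps keep AMPK activity low and mTORC1 activity high in these cells, consistent with a model in which it supports mTORC1 by restraining AMPK.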